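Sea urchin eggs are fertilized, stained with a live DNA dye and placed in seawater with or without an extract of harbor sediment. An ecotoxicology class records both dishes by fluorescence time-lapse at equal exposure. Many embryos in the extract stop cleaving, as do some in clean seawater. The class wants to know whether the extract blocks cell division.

**Most people would first compare the two recordings. Why is that insufficient?**

The extract might make embryos less able to withstand excitation light, so equal exposure could do unequal damage.

**What do the stalled controls suggest?**

Recording or handling may already be stressful, which makes a check more urgent. Even flawless controls would not show that treated embryos tolerate filming.

**What should the class do?**

They should split stained embryos from both treatments between filming and darkness, fix them all at the same age, and count those that cleaved. Only a deficit among unfilmed embryos shows that the extract blocks division without imaging.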